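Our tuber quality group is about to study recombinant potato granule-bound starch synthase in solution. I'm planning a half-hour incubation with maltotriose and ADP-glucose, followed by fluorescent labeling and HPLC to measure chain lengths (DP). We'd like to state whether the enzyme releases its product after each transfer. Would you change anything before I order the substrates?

Order DP3 through DP8. A granule-bound synthase can look distributive on short chains, then accumulate DP7, speed up at DP8 and form a long tail. That isn't established for potato, so check.

Measure initial rates at every length and extend the maltotriose incubation until products pass DP7. Compare profiles, at equal glucose incorporation, with a model using those rates and release after every transfer.

Also stop DP8 reactions at several low conversions, subtract preexisting impurities, and extrapolate the multiply extended fraction of products to zero conversion. Report support for retention if it stays clearly positive, and release at DP8 if it approaches zero.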